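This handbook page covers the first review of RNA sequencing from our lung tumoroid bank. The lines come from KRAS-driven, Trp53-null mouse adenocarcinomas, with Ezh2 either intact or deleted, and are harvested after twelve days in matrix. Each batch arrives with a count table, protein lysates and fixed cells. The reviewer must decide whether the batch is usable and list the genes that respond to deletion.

Reviewers commonly require Hox induction, but that monolayer response would fail good tumoroid batches.

1. Judge deletion by EZH2 and global H3K27me3 blots, because null tumoroids retain the mark at Hox promoters and keep them silent.
2. Read Hox counts before filtering, and record silent genes as unexpressed, because their ratios are noise.
3. Seek responses among lung-lineage genes such as Foxp2, which do lose the mark.
4. Map H3K27me3 in the fixed cells to confirm where it remains, since this expectation comes from a single model.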